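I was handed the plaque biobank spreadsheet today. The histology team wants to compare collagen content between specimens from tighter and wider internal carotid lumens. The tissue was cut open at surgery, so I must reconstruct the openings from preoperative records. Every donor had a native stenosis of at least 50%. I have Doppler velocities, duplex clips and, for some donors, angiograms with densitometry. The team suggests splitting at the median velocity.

My worry is that their tight group would fill up with long plaques. I would have expected a long channel to slow blood through friction, but in these stenoses greater length goes with greater velocity at the same area. We could end up attributing to tightness a collagen difference that belongs to plaque extent.

First I will set aside donors with heavy calcification, near-occlusion or at least 50% stenosis opposite, since the correction is not established for them.

The essential new column is total length, L, in millimetres. I will freeze each clip in diastole, choose the view where the lesion is longest and measure all of the narrowing, including its shoulders. Duplex lengths have not been validated for this, so a colleague should repeat them independently.

Next I will extract the highest peak-systolic and end-diastolic velocities in m/s. Treating each as a linear function of length over area gives me two estimates in mm²: A = 0.31 × L/(PSV − 2.02) and A = 0.12 × L/(EDV − 0.63). A 24 mm plaque at a PSV of 3.2 comes out near 6.3 mm², while an 8 mm plaque at 2.7 comes out near 3.6 mm². The median split could put both in the wrong group.

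I will reopen records where my two estimates clash and drop areas exceeding the normal distal lumen. Velocities at or below 2.02 and 0.63 respectively give no estimate, which may cost a quarter of the donors or more, and those just above are unstable. Plaques under about 7 mm get a flag because length has no demonstrated effect there.

Not every lab finds this pattern. I will refit the coefficients and cutoff against our densitometric areas and angiographic lengths, reserving some donors to see whether I beat velocity alone and remove the length-related error. Even then, I will label the groups approximate.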